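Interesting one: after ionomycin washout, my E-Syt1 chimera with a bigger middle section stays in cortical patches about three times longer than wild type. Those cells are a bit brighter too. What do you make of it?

I'd suspect expression level first. More E-Syt1 means more tethers per contact and often larger patches, which can take longer to disperse as calcium falls. A real effect of the insert is quite possible, though, given a threefold change with only slightly brighter cells.

Start with the data you have by plotting each cell's decay half-time against its prestimulus brightness, using identical settings and preferably whole-cell signal, since TIRF brightness also reflects membrane proximity. Normalise each decay to its own rise above baseline, because bigger patches stay visible longer. If both constructs follow one trend, expression explains it. If their ranges barely overlap, repeat with half and a quarter as much chimera DNA.

Next I'd check calcium, since ionomycin washes out poorly and recovery varies between dishes. Include a spectrally separate calcium indicator, and wash with calcium-free buffer containing 1 to 2 mM EGTA, plus 0.1% BSA to help remove the ionophore. If the gap closes, think lingering calcium or greater calcium sensitivity. The indicator traces should help separate those.

If the chimera still lags at matched expression and calcium, you have something worth pursuing, perhaps altered reach, weaker autoinhibition or self-association. Longer rigid spacers make light- or drug-induced ER–PM contacts larger and slower to dissolve, possibly by letting more tethers engage, though that may not hold for E-Syt1 or a flexible insert. An unrelated insert of similar length and stiffness would tell you whether size itself matters.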